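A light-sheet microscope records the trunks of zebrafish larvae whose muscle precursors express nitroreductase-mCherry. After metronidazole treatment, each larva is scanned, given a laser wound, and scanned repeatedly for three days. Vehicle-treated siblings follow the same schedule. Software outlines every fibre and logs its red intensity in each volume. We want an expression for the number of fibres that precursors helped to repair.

Start from the sources of fluorescence. Fusion delivers mCherry, before or after wounding. Dying precursors also release it, and injured fibres probably absorb it. Therefore:

Fibres ever red = previously labelled + transiently loaded + candidate repair.

Vehicle larvae lack the middle term, so only each fibre's history separates it. Subtract fibres red before wounding. Then subtract those that redden within hours, only at ablated wounds, and fade, since they need never have fused with a precursor. Count lasting label arising around days one to two, timed from vehicle larvae, and report both subtractions.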